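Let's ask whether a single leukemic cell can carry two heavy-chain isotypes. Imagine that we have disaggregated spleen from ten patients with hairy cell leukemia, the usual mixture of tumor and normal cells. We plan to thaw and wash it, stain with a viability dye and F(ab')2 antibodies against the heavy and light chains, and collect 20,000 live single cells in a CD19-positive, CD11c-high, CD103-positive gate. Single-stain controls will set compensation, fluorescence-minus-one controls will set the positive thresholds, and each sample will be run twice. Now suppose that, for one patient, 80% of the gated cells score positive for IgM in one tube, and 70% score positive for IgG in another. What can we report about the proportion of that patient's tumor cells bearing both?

We notice first that the two percentages add to 150%, so some cells must belong to both groups, even though we measured the isotypes in separate tubes. Before assigning that overlap to the tumor, we should ask whether normal splenic B cells, some with IgM and others with IgG, could be filling our gate.

Very few normal B cells are both CD11c-high and CD103-positive, so in a spleen involved by hairy cell leukemia we expect them to make up at most a few percent of the gate, as a rough estimate. They also generally carry either IgM or IgG, and a mixture of such cells cannot push the sum above 100%. Even if 5% of gated cells were normal and every one scored positive for both, our minimum for the tumor would fall only from 50% to about 47%. We can therefore treat the gate as the tumor population.

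The overlap is smallest when all 30% of cells lacking IgG are among the 80% with IgM, leaving 50% with both. It is largest when every IgG-positive cell also has IgM, giving 70%. Multiplying to get 56% would assume that the two are independent, which we do not know. With 20,000 cells, counting error is below one percentage point.

We can report that at least about half, and at most about 70%, of this patient's tumor cells bear both surface IgM and IgG.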